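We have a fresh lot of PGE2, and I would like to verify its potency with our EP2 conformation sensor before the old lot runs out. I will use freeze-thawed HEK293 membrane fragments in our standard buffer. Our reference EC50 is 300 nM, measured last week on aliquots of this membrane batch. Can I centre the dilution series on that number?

The standard approach is to centre on the known EC50, and its weakness is that the value may not survive a change of preparation. Prostanoid receptors often lose affinity between intact cells and fragments, even with unamplified sensors and matching buffer. With a live-cell reference, you would plan for a value about 10 to 30 times higher. Experience differs among laboratories, so you would also check that shift side by side.

Your 300 nM came from these very membranes, so it already includes any effect of disruption. Go ahead and centre on it.

Prepare vehicle and nine half-log concentrations from 3 nM to 30 µM, keeping the solvent constant. Run the old and new lots together, in replicate, on aliquots thawed in the same way as last week's. Look at the raw amplitudes, make sure both curves level off, and fit each EC50. If they agree within your normal repeatability, accept the new lot and record its potency as measured in membrane fragments.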